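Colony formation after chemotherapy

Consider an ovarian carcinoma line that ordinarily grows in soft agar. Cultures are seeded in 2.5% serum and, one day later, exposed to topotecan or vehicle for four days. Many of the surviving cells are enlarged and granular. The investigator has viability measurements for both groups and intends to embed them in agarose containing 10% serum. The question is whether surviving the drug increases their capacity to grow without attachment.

This comparison requires two untreated controls, one matched to the treatment serum and one grown in full serum. Several days in low serum can nearly eliminate later colony formation, despite full serum in the gel. The matched control alone may therefore overstate what survivors have acquired, while the full-serum control alone may mask the drug's effect.

Ideally, culture drug and vehicle arms in both 2.5% and 10% serum from seeding. Harvest identically into 10% serum, retain the enlarged cells, and embed equal viable numbers in triplicate. After 10 to 20 days, calculate efficiency as colonies divided by viable cells plated. Subtract untreated from treated efficiency within each serum level.

When full-serum controls grow and viable low-serum controls fail, preculture has depressed the baseline. Survivors exceeding only that baseline may have retained or recovered an existing capacity. Increases at both levels indicate a more general gain.

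Evidence for this effect comes from a single line, and its threshold and duration are unknown. If an untreated pilot shows no difference between precultures, the matched pair is adequate.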